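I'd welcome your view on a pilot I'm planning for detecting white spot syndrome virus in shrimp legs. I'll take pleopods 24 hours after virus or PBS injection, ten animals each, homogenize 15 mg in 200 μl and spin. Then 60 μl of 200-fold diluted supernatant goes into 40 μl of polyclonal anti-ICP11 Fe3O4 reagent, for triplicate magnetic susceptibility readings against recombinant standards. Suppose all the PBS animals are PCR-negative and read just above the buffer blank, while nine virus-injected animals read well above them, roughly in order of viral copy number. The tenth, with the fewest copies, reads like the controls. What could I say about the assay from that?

Let's start with what this readout relies on. Immunomagnetic reduction was developed largely with soluble targets in buffer, serum or plasma. It assumes that the antigen is accessible, that the liquid is thin and nonmagnetic, and that particles cluster mainly through antibody binding. We are giving it crude shrimp tissue, so do those conditions still hold?

We have roughly 75 mg of tissue per mL before spinning and the equivalent of 0.4 mg per mL after dilution, or about 20 μg per reaction. Cuticle is pelleted, viscosity should be close to that of buffer, and ICP11 is an abundant nonstructural protein that needs no release from virions. Some could be lost with debris or recovered differently from the recombinant standard. That could shift the absolute concentrations, but evidently enough survives to separate nine animals from the controls.

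Next, the polyclonal antibody might bind shrimp proteins. To explain our positives, that binding would have to produce a large signal, yet the PBS animals supply the same tissue and injection injury and read barely above blank. Ordinary cross-reactivity is therefore small. We would need a cross-reacting host protein that is strongly induced by infection and also tracks viral load. That is possible, but much less likely than detecting ICP11 itself.

The tenth animal fits the same picture. At 24 hours, the lightest infection could easily have too little protein to detect at this dilution, while PCR can amplify a few genomes.

We can say that the pilot supports detection of white spot infection in crude pleopod extracts, with low background and a signal that roughly follows viral load. It detected nine of ten injected animals, and all ten controls stayed near blank. The miss most likely lies below the detection limit, so a negative reading cannot exclude early or light infection. Establishing that limit and field accuracy will need more low-load and naturally infected animals.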